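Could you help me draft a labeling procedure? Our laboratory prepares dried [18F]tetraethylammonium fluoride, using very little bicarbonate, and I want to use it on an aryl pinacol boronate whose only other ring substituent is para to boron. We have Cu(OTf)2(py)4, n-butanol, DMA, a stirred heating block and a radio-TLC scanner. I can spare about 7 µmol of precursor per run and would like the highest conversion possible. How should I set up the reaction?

Most people would ask first about crowding around the boron, but your para substituent leaves both neighboring positions open.

What your list leaves undecided is who meets whom first, in a reaction where a metal must bring two things together. It is tempting to treat that as a matter of convenience. Yet if one pairing prepares the way for the next, putting everything in together can waste much of the reagents' potential, and the loss is easily blamed on having too little material.

With tetrabutylammonium fluoride in these solvents, the useful early pairing is copper with fluoride, probably because the resulting complex undergoes transmetalation more easily. Skipping it can cost about half the conversion at your loading. That knowledge comes from one substrate, and your counterion differs, so treat it as a suspicion for your salt. If it carries over, a single combined addition could persuade you that 7 µmol is inadequate.

I would therefore start by stirring the fluoride with copper alone and adding the boronate last. Dissolve the dried fluoride in 200 µL n-butanol. Add 7 µmol of copper complex, about 4.9 mg, in 100 µL DMA, and stir for 5 minutes at room temperature. Add the boronate in 300 µL DMA, stir at 110 °C for 10–15 minutes, cool, and quench with 1 mL water. To settle whether the pre-stir helps with tetraethylammonium fluoride, compare a few runs with and without it before you consider making more precursor.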